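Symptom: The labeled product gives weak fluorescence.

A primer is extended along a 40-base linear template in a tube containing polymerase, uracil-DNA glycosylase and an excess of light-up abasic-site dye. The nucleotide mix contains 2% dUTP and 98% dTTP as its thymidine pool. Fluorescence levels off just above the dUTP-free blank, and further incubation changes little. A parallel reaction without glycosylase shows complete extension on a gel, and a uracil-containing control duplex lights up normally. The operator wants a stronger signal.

The usual first move is to add more dUTP, and here it is correct. At 2%, most of these short products contain no uracil at all, leaving the glycosylase nothing to remove and the dye nowhere to bind.

Very low fractions belong to prolonged one-pot rolling circle amplification. There, synthesis continues for hours, and mixes below about 2% can overtake the uracil-rich mixes that lead for the first 100 minutes or so. This template is short and linear. Synthesis stops at its end, so sparsely labeled DNA cannot keep accumulating and catch up.

Repeat the extension with 50% and 100% dUTP, keeping the sum of dUTP and dTTP constant. Include the dUTP-free blank, subtract it at the normal reading time, and adopt the brighter mix. Expect full replacement to give the most light, with half replacement giving a good part of it. The exact gain depends on the template, and these tubes will show it directly. An overnight time course is unnecessary.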